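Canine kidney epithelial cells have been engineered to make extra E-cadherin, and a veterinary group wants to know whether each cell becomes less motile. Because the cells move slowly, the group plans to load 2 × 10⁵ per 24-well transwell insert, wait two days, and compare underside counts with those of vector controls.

Roughly, migrated count = cells seeded × fraction free to move × crossing probability. Count ratios therefore reflect motility only when the free fractions match. At 15 µm across, 2 × 10⁵ cells cover the membrane, so stickier cells can hold each other on top, even reversing the ratio.

Keep both fractions near one by seeding 2 × 10⁴, however slow the cells, and fixing at the earliest countable time, while both lines remain mostly single. Evidence for reversal is limited, so run 2 × 10⁵ alongside, fixed simultaneously. If the ratios disagree, report both and favor the sparse one for individual motility.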